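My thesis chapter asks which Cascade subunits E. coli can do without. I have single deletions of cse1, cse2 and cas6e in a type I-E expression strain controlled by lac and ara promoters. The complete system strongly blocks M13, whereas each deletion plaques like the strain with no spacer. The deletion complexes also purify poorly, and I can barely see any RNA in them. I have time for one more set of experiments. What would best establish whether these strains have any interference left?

Spend that time measuring transformation efficiency. Phage gives the bigger effect with intact Cascade, but it can give no signal at all with a weakened complex. The likely reason is that successive rounds of infection overwhelm partial defence, whereas a transformant needs a plasmid to establish in just one cell. Your purifications do not settle the matter either, since a fragile complex may work in cells and fall apart on a column.

1. Give the cas6e deletion a source of mature guides that does not need processing. Otherwise, a negative result may only mean that guides are missing.
2. Build three plasmids on a backbone compatible with those already present. One is empty, one has the protospacer with a functional PAM, and one differs from that target only by a known escape mutation, such as a mismatch at the first seed position.
3. Induce the deletions, parent and no-spacer strain with 1 mM IPTG and 1 mM arabinose, and only then make competent cells, so that incoming DNA meets existing complexes.
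4. For at least three independent batches, electroporate about 10 ng of each plasmid into its own aliquot and select for the new marker.
5. Express counts as colonies per microgram. Take I = log10(empty-vector efficiency / target efficiency) within each batch to cancel competence, and subtract the no-spacer I to remove differences between DNA preparations.
6. Verify that the parent scores near 2 and that escape and empty plasmids transform alike in all strains.

A reproducible, target-specific reduction beyond the no-spacer scatter means that interference remains, however weak. Report activity as undetectable only when the confidence interval contains zero and rules out roughly threefold, or 0.5. Repeat anything unresolved. That margin has not been validated, and support for the sensitivity advantage is limited, so check your setup with a target whose PAM is known to weaken interference.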